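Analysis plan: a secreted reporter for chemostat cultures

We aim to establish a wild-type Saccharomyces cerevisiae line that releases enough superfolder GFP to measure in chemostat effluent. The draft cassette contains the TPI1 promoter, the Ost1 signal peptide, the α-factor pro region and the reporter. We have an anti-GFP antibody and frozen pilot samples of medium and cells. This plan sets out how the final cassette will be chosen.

We will first build a direct Ost1–GFP fusion as the primary candidate, retaining signal peptidase cleavage and omitting the pro region, Kex2 site and spacer. For this reporter, the pro region mainly rescues posttranslational entry into the endoplasmic reticulum (ER), which cotranslational Ost1 makes unnecessary. The draft hybrid leaves the ER faster and suits Pichia pastoris, but in our host it should yield less because Vps10 diverts more to the vacuole.

The primary outcome will be secreted GFP per cell, from immunoblots of medium and cells of single-copy integrants. Band size will report processing. Imaging with FM 4-64 will distinguish vacuolar diversion from cytosolic accumulation, and an ER pool will not disqualify a design.

If diversion appears, we will remove Vps10 domain 1 and verify carboxypeptidase Y retention. An F-fold gain implies a previous loss of about 1 − 1/F, given unchanged synthesis.

Because findings differ among laboratories, we will verify the ranking at our working expression level. Any replacement protein, fluorescent or otherwise, will require testing both designs and the complete α-factor leader for yield and cleavage.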